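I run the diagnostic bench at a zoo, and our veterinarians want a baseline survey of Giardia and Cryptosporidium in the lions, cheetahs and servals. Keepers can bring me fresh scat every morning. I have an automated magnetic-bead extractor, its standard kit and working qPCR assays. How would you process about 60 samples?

Wash the scat in chloroform:methanol and extract the dried solids, after a small pilot. Loaded directly, domestic cat feces can inhibit nearly every PCR, making carriers look negative. Washing removes lipids and roughly three to four cycles of delay, while DNA is poorly soluble and should mostly remain.

1. Homogenize each scat and weigh 100 mg into a chloroform-resistant tube.
2. In a fume hood, add 1 mL of 2:1 chloroform:methanol by volume. Mix hard for 30 seconds and vortex for 10.
3. Spin at 2,000 rpm for 5 minutes, adjusting until the solids separate.
4. Send both liquids to halogenated waste, saving any interface solids with the pellet.
5. Dry at 40°C for 10 minutes, longer if solvent lingers, and run your kit.

The wash is unproven in your species and has not been compared with bead beating or inhibitor-removal buffers. Try it on split samples, requiring known positives to amplify at least as early and added control DNA to run closer to same-plate water controls. Continue that control throughout, diluting or repurifying extracts over three cycles late before reporting negatives.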